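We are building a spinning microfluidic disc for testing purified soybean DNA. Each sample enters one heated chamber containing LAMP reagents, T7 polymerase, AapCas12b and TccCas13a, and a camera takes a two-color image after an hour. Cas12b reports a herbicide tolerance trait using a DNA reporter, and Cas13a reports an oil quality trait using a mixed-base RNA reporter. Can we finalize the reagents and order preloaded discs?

Hold the order until you have imaged a fully loaded chamber given only abundant herbicide trait target. Activated AapCas12b can cleave your RNA reporter, falsely signaling the oil trait, and blank chambers never activate it. This affects some setups and apparently not others, so check yours against a blank. If the RNA color stays at background, proceed. Otherwise, move the oil trait to HheCas13a with poly(U), which AapCas12b spares, and limit TccCas13a to an internal control. Before committing, screen primers and guides for usable HheCas13a signal in the complete chamber, then repeat the single-target check.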